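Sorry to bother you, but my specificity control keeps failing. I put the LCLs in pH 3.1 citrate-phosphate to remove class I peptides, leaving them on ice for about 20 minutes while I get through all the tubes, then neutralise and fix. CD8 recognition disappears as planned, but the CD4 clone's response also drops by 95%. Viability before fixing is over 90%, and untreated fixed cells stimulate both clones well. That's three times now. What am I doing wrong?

Twenty minutes in acid is almost certainly too long. Class I loses its peptides within a minute or two, whereas class II is only relatively resistant, and 20 minutes at pH 3.1 can remove essentially all recognition of both from LCLs, even on ice. The cells can remain viable throughout, and your untreated controls show that fixation is fine. Class II can only serve as your control with a brief strip that you've shown spares your epitope.

- Handle one or two tubes at a time, resuspending each well-drained pellet in ice-cold buffer for 60 to 90 seconds.
- Neutralise immediately with at least ten volumes of cold, HEPES-buffered medium before spinning, since centrifuge time otherwise counts as exposure. Check on a blank tube that this restores neutral pH.
- Wash twice in cold PBS and fix promptly so that class I cannot recover.

Next time, compare 30 seconds and 1, 2 and 5 minutes with both clones, and take the shortest exposure that removes CD8 recognition. If the conditions use the same LCLs, strip one batch and divide it afterwards.

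If CD4 recognition still falls, check the buffer's pH and try 3.3. Also pulse some stripped, fixed cells with the CD4 peptide. Rescue suggests that the epitope was eluted, while no rescue suggests damage to class II or other surface molecules. Should no exposure separate the two responses, use antibody blocking as the specificity control instead, with W6/32 for class I and L243 for DR at 10 to 20 µg/ml.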